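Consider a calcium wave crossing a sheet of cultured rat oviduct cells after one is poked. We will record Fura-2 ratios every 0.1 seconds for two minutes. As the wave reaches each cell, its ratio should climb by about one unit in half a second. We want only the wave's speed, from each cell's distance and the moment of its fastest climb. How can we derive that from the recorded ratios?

Write the measured ratio as R(t) = B(t) + S(t), where B is the resting level and S is the response. In these cells, B can wander because the 340 and 380 nm signals need not decline together. Subtracting B(0) then leaves an error of B(t) − B(0), which builds up over minutes and affects measurements of amplitude and recovery.

Our calculation, however, uses only differences between neighbouring frames:

R(t + Δt) − R(t) ≈ B′(t)·Δt + [S(t + Δt) − S(t)].

During the upstroke, the bracketed term averages about 0.2. Even if the resting level moved by 0.2 every minute, the first term would be only about 0.0003, and it would be nearly identical for successive frames. The largest difference therefore stays on the upstroke, whether the slow change comes from dye, background or calcium itself.

Take each cell's arrival time as the time of its largest increase in the uncorrected ratio. Regress arrival time on distance from the poked cell, and report the reciprocal of the slope as the wave speed.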